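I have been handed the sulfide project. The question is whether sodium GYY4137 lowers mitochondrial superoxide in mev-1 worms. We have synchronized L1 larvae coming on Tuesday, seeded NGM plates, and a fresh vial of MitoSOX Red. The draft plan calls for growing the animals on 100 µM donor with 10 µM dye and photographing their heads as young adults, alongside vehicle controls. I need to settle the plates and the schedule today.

The shared plate has to go. At these concentrations GYY4137 can quench MitoSOX on the agar, so my treated worms could be nearly dark whatever their superoxide level. Neither unstained worms nor an oxidant-only control would warn me, since neither brings donor and dye together. The evidence is limited and qualitative, and the chemistry is unsettled, so I should check it myself.

I will start without worms, comparing the color and fluorescence of seeded plates carrying vehicle, donor, dye plus vehicle, and dye plus donor. Mixing order and incubation time will match the draft. Unoxidized dye is dim, so I also need those combinations in buffer with xanthine and xanthine oxidase. Retained signal is (dye with donor − donor alone) / (dye with vehicle − vehicle alone). Anything below one, beyond replicate scatter, makes co-exposure unreliable.

Separate staining is sensible but unvalidated, so I will pilot these steps:

1. I grow the larvae to young adulthood at 20°C on donor or vehicle, without dye.
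2. I make identical donor-free staining plates with 10 µM MitoSOX, calculated over the whole plate volume.
3. I wash the worms three times in M9 and stain in darkness, only long enough for vehicle animals to rise clearly above autofluorescence, since the treatment effect may fade.
4. I clear gut dye for one hour on seeded plates without either reagent.
5. I image at fixed settings and measure the terminal pharyngeal bulb in the raw files.

For carryover, some controls will meet the donor briefly just before washing. They should match vehicle worms, though that cannot rule out interference from internalized donor. I also need membrane potential, because depolarized mitochondria take up less dye. If fluorescence sits near background, I will suspect the probe, and any decrease will need support from a genetically encoded mitochondrial redox sensor.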